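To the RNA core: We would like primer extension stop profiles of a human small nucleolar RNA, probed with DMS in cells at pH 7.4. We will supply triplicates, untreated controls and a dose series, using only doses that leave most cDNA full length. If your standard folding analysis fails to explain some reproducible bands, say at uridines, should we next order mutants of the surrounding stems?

Overtreatment would be most people's first suspect, but your mostly full-length cDNA would argue against it.

Ordering mutants, however, assumes that unexpected reactivity in a natural molecule comes from its shape. It can also come from a chemical modification that the sequence doesn't reveal. In your RNA, a U band could be pseudouridine, which seems to react more readily with DMS, and you might spend months dissecting a fold that doesn't exist.

Reactive uridines should therefore be tested for pseudouridine first, particularly as the link holds in some labs' hands and not in others. We would keep them in your reported profile, outside the folding restraints. Send about 30 micrograms of DMS-free total RNA per reaction. We will use 0.17 M CMCT for 10 minutes at 37 °C, reverse at pH 10.4 for four hours, and compare with a control lacking CMCT. Save structural mutants for sites that prove reactive with DMS alone.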